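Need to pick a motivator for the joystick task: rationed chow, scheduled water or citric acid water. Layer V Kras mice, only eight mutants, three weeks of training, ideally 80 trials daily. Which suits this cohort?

I'd use citric acid water. Eighty trials is a modest target, and with only eight mutants you want the option least likely to cost you an animal. Mice drink enough of the sour water to stay reasonably hydrated but will still work for something better.

With the regimen on your approved protocol, I'd run it this way:

1. Record baseline weight and body condition over three days of handling. If your driver is Rbp4-Cre, it also recombines in liver. Using it to activate MEK1 enlarges the liver and can make even mild food restriction fatal. Kras may not do the same, but have the vet check for swollen bellies or thin hips before restricting food or water, and compare liver-to-body weight ratios in any spare mutants and littermates.

2. About five days before training, put all genotypes on 1% citric acid in the home bottle, rising to 2% after two days. Introduce the rig and spout now, so you keep the full three weeks for learning.

3. Train for about 30 minutes at the same time daily, giving 5 to 8 µl of 10% sucrose per success. Reward any joystick movement at first, then tighten the criterion.

4. Weigh daily, expecting most mice to settle at around 90% of baseline or above. Score body condition too, since a large liver can hide wasting. Supplement with plain water below 85%, or your protocol's limit if stricter. Restore free water and call the vet for any hunched, lethargic or dehydrated mouse.

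5. Review after four or five sessions. If mice take rewards eagerly but stop early, shrink the drop. If they ignore free drops, check the spout position before blaming motivation.

Scheduled water, typically 1 to 1.5 ml daily including rewards, is the fallback if healthy mice are still well short of 80 trials by then. It motivates more strongly but also cuts food intake and needs closer monitoring, and you should switch both genotypes together. I'd choose rationed chow only if the rig requires food rewards, since cagemates share unevenly and pellets fill mice quickly. With Rbp4-Cre, pilot a 2 to 4 hour fast before a short session in place of rationed chow, accepting fewer trials.

Analyze success rate and kinematics separately from trial count, so that a less thirsty mutant doesn't look like one with a motor deficit.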